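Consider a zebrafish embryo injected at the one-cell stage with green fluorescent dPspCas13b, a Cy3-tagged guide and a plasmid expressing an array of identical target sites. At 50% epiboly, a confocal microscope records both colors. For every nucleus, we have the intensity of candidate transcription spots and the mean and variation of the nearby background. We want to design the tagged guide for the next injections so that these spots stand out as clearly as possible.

Start from what produces each color. Red light comes from any Cy3 present, whether or not its guide works. A true green spot requires many proteins to be brought to the array by functional guides.

As a rough model below saturation, write

green spot signal ∝ N × s × f,

where N is the number of target sites, s is the surviving fraction of guide, and f is the fraction of survivors that form binding-competent complexes.

Choosing an end for convenience assumes that f never changes. Yet the protein recognizes the direct repeat, and Cy3 on that terminus can erase labeling, as though f were zero, while red fluorescence persists. At the spacer terminus, Cy3 or 2′-O-methyl phosphorothioate improves contrast, plausibly by raising s while preserving f.

Hence the spacer gets the chemistry and the repeat gets none. For PspCas13b this means 5′-Cy3-spacer-repeat-3′-OH, optionally with three stabilized 5′ nucleotides. For RfxCas13d, the spacer terminus is 3′.

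This mechanism is inferred from sparse evidence. Check your design by calculating (spot − background mean)/background standard deviation in green, against unmodified and non-targeting guides, and confirm the spots by single-molecule FISH.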